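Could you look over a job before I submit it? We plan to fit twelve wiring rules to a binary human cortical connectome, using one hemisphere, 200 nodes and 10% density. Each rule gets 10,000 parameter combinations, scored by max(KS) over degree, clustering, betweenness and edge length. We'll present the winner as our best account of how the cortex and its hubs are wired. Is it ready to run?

Your claim concerns particular places in a network, while your score compares distributions. Once measurements are pooled into a distribution, their addresses are gone. An error counts if it changes how many values are high or low, but can pass almost free if it just changes who holds them.

Here, misplacing short edges shifts the clustering distribution, probably because they close so many triangles. Misplacing long edges can hand hub status to other regions while leaving similar histograms. Your winner could therefore be announced as an account of the hubs while putting them in the wrong lobes.

In human connectomes, max(KS) responds more to length-matched rewiring of short edges than of long ones, although the long ones do more to move hubs. A good score mostly vouches for local wiring, so add a separate measure of long-range accuracy before submitting. For each candidate, divide shared edges by empirical edges in three bands: under 30 mm, 30–90 mm and over 90 mm. Report the fraction of generated edges that are false in each band, and the rank correlation between model and empirical nodal degree. Call a rule convincing only if both that correlation and its max(KS) reach the range for pairs of real people at your parcellation and density.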